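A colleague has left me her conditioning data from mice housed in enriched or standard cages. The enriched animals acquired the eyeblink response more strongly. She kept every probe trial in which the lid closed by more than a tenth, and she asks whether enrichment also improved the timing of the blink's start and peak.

Unequal learning could produce that improvement by itself. Her criterion catches minor fidgets with no preferred time, and these weigh more heavily in the standard-cage group, making starts and peaks alike look worse. So each trial's amplitude goes into the headline analysis of both: `latency ~ housing + amplitude + factor(session) + (1|cage) + (1|mouse) + (1|mouse:session)`, with no within-group centering. First I need an amplitude-latency plot to reveal dispersed fidgets and establish that both groups cover similar sizes. I'll also send her the fit without amplitude, because adjusting might absorb a real benefit.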